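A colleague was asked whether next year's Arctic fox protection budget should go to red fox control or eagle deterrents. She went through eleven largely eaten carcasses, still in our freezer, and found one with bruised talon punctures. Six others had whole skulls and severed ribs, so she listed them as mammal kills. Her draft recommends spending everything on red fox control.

The budget cannot rest on those six. Feeding eagles can sever ribs, and eagles can kill without piercing the skull. Open every mouth first, because a fox that bit back may retain feathers after its wounds have been eaten. Photograph any feathers and have them identified. Then skin the upper neck and shoulders, where talon punctures with hemorrhage establish an eagle kill. Eagle feathers in the mouth make one probable if nothing suggests another killer, while feeding damage alone leaves the cause undetermined. These signs are little tested, so compare the spending options with and without probable cases.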